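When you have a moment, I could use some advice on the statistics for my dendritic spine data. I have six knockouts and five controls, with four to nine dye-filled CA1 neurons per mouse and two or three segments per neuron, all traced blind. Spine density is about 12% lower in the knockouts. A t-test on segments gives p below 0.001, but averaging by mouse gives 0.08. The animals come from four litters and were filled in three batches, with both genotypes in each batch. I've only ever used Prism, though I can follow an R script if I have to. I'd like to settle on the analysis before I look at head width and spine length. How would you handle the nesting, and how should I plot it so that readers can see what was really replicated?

I'd use a linear mixed model with segments nested in neurons and neurons in mice. Genotype was replicated eleven times, so the segment t-test overstates the evidence. Expect a result near your 0.08, because averaging by mouse is also valid.

1. Make one row per segment, with columns for mouse, neuron, genotype, batch, litter and density. Give each mouse and neuron a unique ID, and code the grouping columns as factors.
2. In R, load lmerTest and fit `m <- lmer(density ~ genotype + batch + (1|mouse/neuron), data = d)`. With pbkrtest installed, run `summary(m, ddf = "Kenward-Roger")`. The genotype degrees of freedom should be in single figures, and dozens or hundreds suggest a coding mistake.
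3. Keep batch as a fixed effect, since three levels are too few to estimate a variance well. Check litter in a secondary model, substituting it for batch if they largely overlap. If you mixed apical and basal segments, include compartment too.
4. For head width and length, use the same model on segment means, log-transforming if the residuals are skewed. Avoid Kolmogorov-Smirnov tests on pooled spines, which repeat the original problem.
5. Write down the model, exclusions and outcomes now, with density as primary and a Holm correction across the two shape measures. Note that you had already seen the density result.

If you'd rather stay in Prism, average the segments within each neuron and use its nested t-test, with one subcolumn per mouse. That handles the nesting properly, though it can't adjust for batch.

For the figure, make a SuperPlot, with small, pale points for neurons clustered by mouse and a large symbol for each mouse mean. Use symbol shape for batch, and show the estimated genotype difference with its 95% confidence interval alongside. Give the numbers of mice, neurons and segments in the legend.

Report the 12% reduction with its interval, whichever side of 0.05 it lands. If you need a firmer answer, plan another cohort with its size fixed in advance, since more mice will help much more than more segments.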